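Every morning you give your zebrafish larvae fresh flavopiridol, a drug that stops a kinase from adding phosphate to its target. At first the phosphate signal falls. Within about three days it can be back to normal, possibly because the larvae make more kinase. Keeping a treatment present, you see, does not guarantee keeping its effect.

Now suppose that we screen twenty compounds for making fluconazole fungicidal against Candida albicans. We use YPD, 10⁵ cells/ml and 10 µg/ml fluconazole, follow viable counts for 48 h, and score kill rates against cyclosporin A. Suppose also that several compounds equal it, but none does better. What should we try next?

Notice that we have scored only how a long treatment begins. Our falling count is like that falling phosphate signal, and it too may turn round, though not necessarily for the same reason. Order a new library now, and we might abandon a compound whose advantage is that its effect lasts.

As it happens, cultures in fluconazole and cyclosporin A can be growing again by 72 h. Brefeldin A merely ties cyclosporin at 24 h, yet keeps counts at the detection limit. So retest the same compounds, adding 15 µg/ml brefeldin A as a benchmark partner. Plate washed cells daily on drug-free agar, and rank by how many logs the viable count has fallen at 72 h.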